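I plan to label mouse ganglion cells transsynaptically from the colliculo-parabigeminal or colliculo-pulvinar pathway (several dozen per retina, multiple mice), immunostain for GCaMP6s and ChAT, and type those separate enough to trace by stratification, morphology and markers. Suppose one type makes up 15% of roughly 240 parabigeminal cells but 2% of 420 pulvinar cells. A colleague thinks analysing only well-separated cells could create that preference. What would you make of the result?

The readout counts cells that were both labelled and traceable, here about 36 of 240 against 8 of 420. If the type had no pathway preference, it would form similar shares of both labelled populations. A tracing filter that favoured small or bright arbors would then shift both shares in the same direction.

To create the difference, the filter must act differently between pathways, changing this type's retention relative to other cells by roughly eight- to ninefold. For example, if it really made up 15% in both, about 65 of some 73 otherwise countable pulvinar examples would have to be selectively discarded. That could happen if they formed dense tangles only in pulvinar animals. However, several dozen cells per retina is sparse labelling. Some will overlap within the region matching the injection, but cells of one type tend to be regularly spaced, and overlap with other types removes those neighbours too. Modest bias is plausible, whereas nearly 90% selective loss in one pathway is not.

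Misclassification could also hide a type, but the ChAT bands provide the same internal depth reference in both groups, supported by morphology and markers. Occasional errors would tend to blur the contrast.

The result is best read as a real preference of this type for the parabigeminal pathway, with about sevenfold greater representation among the typed cells and a small contribution to the pulvinar pathway. The percentages describe the labelled, traceable sample rather than exact shares of synaptic input, but restricting analysis to separated cells is very unlikely to have created the preference.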